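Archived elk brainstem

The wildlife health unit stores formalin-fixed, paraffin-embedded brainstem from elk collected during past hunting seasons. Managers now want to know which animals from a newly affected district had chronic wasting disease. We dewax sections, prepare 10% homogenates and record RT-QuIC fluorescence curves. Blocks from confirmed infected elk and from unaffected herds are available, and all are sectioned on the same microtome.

1. Use two new blades per block, one to cut away the old surface and one to collect tissue. A shared microtome can pass prions between animals, and rerunning contaminated material will not correct that.

2. Assemble dozens of negative elk and a range of positives, including weak ones. Match their processing, formic acid included, because it lowers seeding activity. A small negative panel can hide occasional reactions.

3. Run the panel from 10⁻² through 10⁻⁸ tissue, counting the 10% homogenate as 10⁻¹. Do not simply take the strongest load. Inhibition is seldom the obstacle after dewaxing, but uninfected brain can give signal at 10⁻² and 10⁻³, although not every laboratory sees this.

4. Return to the block of any reacting negative, repeat step 1 and retest. Diluting to suppress what is really contamination would needlessly cost you weak infections.

5. Fix one reporting dilution where infected and uninfected animals are most clearly apart. Try 10⁻⁴ first by diluting homogenate 1:1,000 in PBS containing 0.1% SDS and N-2, then adding 2 µL to 98 µL in quadruplicate. That value comes from human cortex, so let the elk titration decide. Early infections may need more tissue.

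6. Take each animal's average of its four well maxima. Calculate the cutoff as the negative animals' mean plus five standard deviations. Keep dilution and reader settings unchanged, since the cutoff depends on both.

7. Record a positive only when the average clears the cutoff and two or more wells rise. This keeps one stray well from deciding the result.

8. For a lone rising well, run another four and weigh all eight together. Retest newly cut sections too, because spontaneous reactions may fade while carried-over prions can react again.

9. Refer animals reacting only at loads above the reporting concentration for immunohistochemistry, as they could be weakly infected or falsely reactive.

10. Before reporting, challenge the settings with separate elk blocks of known status, since the original panel gives an optimistic picture. Frozen tissue and fluids need their own validation.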